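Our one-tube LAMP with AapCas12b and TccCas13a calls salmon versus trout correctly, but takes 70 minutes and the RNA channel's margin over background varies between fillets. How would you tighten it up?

I'd fix the extraction first, because fillet RNases and inhibitors could explain both the variable margin and some of the delay. Try a rice-grain piece from inside the fillet, digested with proteinase K for 10 minutes at 56 °C, heated for 5 minutes at 95 °C and diluted tenfold. Add thermostable RNase inhibitor to the reaction.

Compare your best and worst fillets with column-purified DNA:

- If extract raises the signal from RNA reporter alone, you have RNase carryover, so use the column prep on those samples.
- If dilution speeds detection, inhibitors are responsible, so load less.
- If purified DNA still varies at equal input, sequence the target for primer or guide mismatches.

For speed, run LAMP with an intercalating dye, with and without the Cas enzymes. If it takes over 25 minutes alone, add loop primers and try 6 to 8 mM magnesium. If the enzymes delay it, halve Cas12b, which can destroy early amplicon. If only RNA detection lags, titrate thermostable T7 and NTPs, then compare 54 to 60 °C.

Call results from baseline-corrected slope, with thresholds set using the opposite species. Around 40 minutes is a reasonable aim. Failing that, keep the detection mix in the cap and spin it down after 20 minutes of LAMP, provided the lid stays cool enough.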